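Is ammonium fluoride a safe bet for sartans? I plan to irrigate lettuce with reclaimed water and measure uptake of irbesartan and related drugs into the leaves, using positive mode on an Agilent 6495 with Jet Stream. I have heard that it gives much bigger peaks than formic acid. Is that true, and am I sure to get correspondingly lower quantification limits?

Yes, the signal gain is real. Most sartans give about tenfold higher [M+H]+ responses with 1 mM ammonium fluoride than with 0.1% formic acid on at least one system like yours. An equal improvement in quantification limits has not been shown for real samples, lettuce included.

Check yours by spiking leaf extract at 5–10 ng/mL and injecting 2 µL three times with each additive, using identical settings, wide windows and a flush between. Start with fluoride, and keep it provided that irbesartan's weaker transition shows better signal-to-noise.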